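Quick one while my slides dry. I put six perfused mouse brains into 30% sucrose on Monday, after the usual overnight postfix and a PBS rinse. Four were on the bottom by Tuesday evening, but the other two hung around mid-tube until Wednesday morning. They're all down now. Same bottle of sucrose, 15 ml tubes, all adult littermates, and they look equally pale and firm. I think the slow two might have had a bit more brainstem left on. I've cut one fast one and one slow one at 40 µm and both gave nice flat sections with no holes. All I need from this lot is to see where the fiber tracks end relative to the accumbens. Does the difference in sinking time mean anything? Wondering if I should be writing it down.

No, it doesn't mean anything for your experiment. Sinking on Tuesday evening versus Wednesday morning is ordinary variation for adult mouse brains, which usually take one to three days. Extra brainstem could account for it, as could a small trapped bubble or a little PBS carried over. What matters is that they all sank, and your flat, hole-free sections show that both the fast and slow ones are well cryoprotected.

There's no need to record individual times. A line such as "30% sucrose at the usual temperature from Monday, all sunk by Wednesday" covers the batch.

Go ahead and cut the other four the same way. For finding the fiber tips, a few things help:

- Keep every section through the track in order, since the deepest point may appear in only one or two.
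- Follow each track until it disappears, because a slightly angled cut can make it seem to end too high.
- Match the tip to the atlas using the anterior commissure and lateral ventricle, and nick one side of the cortex if you need to tell left from right.

The remaining brains will be fine in sucrose in the fridge for several more days. If it will be weeks before you get to them, freeze them and store them well wrapped at −80 °C.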